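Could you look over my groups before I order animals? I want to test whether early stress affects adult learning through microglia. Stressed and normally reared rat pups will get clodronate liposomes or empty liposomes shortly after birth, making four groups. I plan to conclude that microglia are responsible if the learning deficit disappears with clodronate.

Add saline and uninjected animals under both rearing conditions, making eight groups. Empty liposomes can alter newborn microglia, and anesthesia and injection are challenges too. Clodronate might therefore prevent a deficit that your own procedure helped cause. This is unproven, but four groups cannot exclude it.

For each treatment and sex, take the stressed mean minus the normally reared mean. Compare those differences using interaction contrasts with confidence intervals. Draw your planned conclusion only if uninjected, saline and empty liposome animals show a similar deficit that clodronate reduces.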